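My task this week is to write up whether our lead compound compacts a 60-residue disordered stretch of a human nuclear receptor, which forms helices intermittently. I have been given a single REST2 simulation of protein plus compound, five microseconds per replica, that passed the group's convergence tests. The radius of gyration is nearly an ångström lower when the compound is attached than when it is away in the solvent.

Binding divides one trajectory into two sets, and if the compound captures compact shapes, the undersampled remainder may be too extended. That explanation is tentative, but unbound frames can exceed the ligand-free size by about 1 Å despite apparent convergence, which would cover my whole gap. I will run the protein alone with matching settings and length, compare both sets with it, and report Rg(bound) − Rg(apo) with combined blocking errors. I will also map size jointly with helicity, since compact helical states can become more common without moving the mean.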